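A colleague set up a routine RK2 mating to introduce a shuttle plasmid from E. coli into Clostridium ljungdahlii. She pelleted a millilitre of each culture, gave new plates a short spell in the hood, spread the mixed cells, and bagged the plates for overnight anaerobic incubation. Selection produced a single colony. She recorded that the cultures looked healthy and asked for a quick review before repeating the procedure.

The repeat needs much less water and many more cells. Moisture suppresses transfer, and briefly aired, bagged agar stays wet. She should dry plates unsealed and inverted at 37 °C for one to two days, then make them anaerobic. Because transfer is rare, she should concentrate about 40 mL of each early-growth culture into roughly 100 µL combined, spread it, and let it dry completely during the anaerobic mating, unbagged. Support for drying is limited, so running fresh plates alongside with equal cell numbers would show her own gain.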